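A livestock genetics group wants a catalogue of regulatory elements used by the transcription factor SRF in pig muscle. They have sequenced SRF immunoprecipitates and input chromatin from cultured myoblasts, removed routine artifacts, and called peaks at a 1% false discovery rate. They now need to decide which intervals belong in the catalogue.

Start with how a peak arises. Reads accumulate through true binding, but also through nonspecific pull-down and uneven sampling. Input never undergoes immunoprecipitation, so a significant excess over it need not mean binding.

SRF mostly occupies accessible DNA, a few percent of the genome, whereas spurious peaks can arise throughout. Suppose a fraction f of calls is spurious, and a fraction a of those lands in open chromatin. If nearly all true sites are open, the closed fraction of calls is approximately f(1 − a). With small a, removing closed calls removes most of this error while costing few true sites. Such calls can make up a quarter of the list or more. Because closed DNA lies mostly away from promoters, they masquerade as enhancers.

The rule follows. Take each peak's strongest 250 bp and keep it only if it overlaps a DNase-sensitive region from pig myoblasts or closely related cells.

These assumptions are approximate and fail for pioneer factors. Check them by ChIP-qPCR on a dozen random kept sites and a dozen rejected ones.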